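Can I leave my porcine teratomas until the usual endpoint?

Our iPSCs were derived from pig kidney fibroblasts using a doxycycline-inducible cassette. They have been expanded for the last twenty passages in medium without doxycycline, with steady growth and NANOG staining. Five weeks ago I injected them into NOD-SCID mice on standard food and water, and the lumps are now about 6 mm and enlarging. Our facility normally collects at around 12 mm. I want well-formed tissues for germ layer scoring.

Yes, follow your facility's normal procedure. Harvest timing becomes a special concern when a line still needs doxycycline-driven factors to renew itself. Its grafts may regress quickly once the drug is removed, so they are grown to size under induction and collected about a week after it ends.

Your cells have renewed themselves for twenty passages without doxycycline, and the tumors are growing in mice that never received it. There is no drug support to lose. Adding it now would switch on reprogramming factors in tissue that you want to mature.

Continue routine measurements and welfare checks, and collect at the approved size, or earlier if an animal reaches another humane endpoint. Fix the masses and section several regions of each, looking for ectodermal, mesodermal and endodermal derivatives. Where the morphology is uncertain, use βIII-tubulin, smooth muscle actin and SOX17 staining. Confirm with a pig-specific marker that the structures you score came from your cells, since mouse tissue also grows into grafts.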